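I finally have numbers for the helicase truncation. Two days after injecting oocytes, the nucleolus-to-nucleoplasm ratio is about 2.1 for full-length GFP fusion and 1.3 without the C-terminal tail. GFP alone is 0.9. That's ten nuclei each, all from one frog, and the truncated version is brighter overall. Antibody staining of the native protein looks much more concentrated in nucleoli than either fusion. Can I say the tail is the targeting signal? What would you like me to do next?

Not yet, though it's a promising result. For now, you can say that removing the tail reduced nucleolar enrichment in one experiment. The truncation still exceeds GFP alone, so other regions may contribute, and you haven't tested whether the tail is sufficient.

My main concern is its brightness, because excess protein can saturate nucleolar sites and lower the ratio by itself. Here's what I'd do:

- Today, plot each nucleus's background-subtracted ratio against its nucleoplasmic intensity. If the constructs differ at similar brightness, that supports a real effect. If they fall on one curve, expression may explain it.

- Repeat with two more frogs, using your current dose, a third and a tenth. Compare at matched brightness and treat frogs as the replicates.

- Make GFP fused to the tail alone. Clear enrichment would show sufficiency, although basic tails often accumulate through general RNA binding.

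- Run an anti-GFP blot, since cleaved GFP would pull either ratio toward 0.9.

The stronger antibody pattern doesn't worry me much yet, because fixation and washing can remove soluble protein. Process some injected nuclei the same way. If the full-length fusion still looks weak at low dose, native helicase may be holding the sites in these already assembled nucleoli, or the tag may interfere. To check, try both constructs in embryos, which build new nucleoli, and move the tag to the other end if enrichment stays weak.

If the difference survives matching and the tail targets alone, you can call it a nucleolar targeting region. Start with the plot, since it needs no new injections.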